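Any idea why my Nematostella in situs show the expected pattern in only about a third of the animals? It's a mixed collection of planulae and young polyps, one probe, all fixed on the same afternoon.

My best bet is the mixture of stages. Either the gene is expressed in that pattern for only part of development, or one stage is less permeable to probe. Sort the animals you've already stained into early planulae, late planulae and polyps, and score each group.

If staining follows stage, rerun the groups separately alongside a reliable control probe, such as FoxA for the pharynx. A working control in your negative group points to real biology, which qPCR on staged animals can confirm. If the control fails too, try proteinase K at 5, 10 and 20 µg/ml for 20 minutes at room temperature, then refix. Contracted polyps also stain poorly inside, so relax the next batch with 7% magnesium chloride, added gently, for about 10 minutes before fixing.

If the failures are spread across stages, suspect clumping or crowding, which gives uneven access to reagents. Use 20 to 30 animals per well in at least 500 µl, with 0.1% Tween in the washes and gentle rocking. If the negatives show a faint but correct pattern, develop for longer in fresh substrate and hybridize for about 48 hours next time.

Should the control remain patchy, fix fresh, staged batches with new fixative. Meanwhile, clear a few negatives in 80% glycerol, as weak internal staining is easy to miss.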